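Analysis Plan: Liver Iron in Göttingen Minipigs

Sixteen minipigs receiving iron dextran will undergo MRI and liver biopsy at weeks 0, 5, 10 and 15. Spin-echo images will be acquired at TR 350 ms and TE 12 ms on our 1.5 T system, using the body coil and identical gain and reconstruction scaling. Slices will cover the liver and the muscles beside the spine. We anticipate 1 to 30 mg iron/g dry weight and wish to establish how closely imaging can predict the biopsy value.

We will calibrate ln(biopsy iron) against mean liver signal alone, with no division by muscle. A muscle denominator corrects for changes in scanner scale, which our acquisition already holds constant. It would still pass its own variability into every estimate, and at this TR and iron range that cost may exceed any benefit.

A reader will first verify the settings for each examination. On a central slice, the reader will outline roughly 10 × 10 mm of homogeneous liver, clear of vessels and artifacts, and record its mean as S. An equal region of paraspinal muscle on that slice will serve a secondary analysis.

The model will be ln(iron) = a + b × S, with S on its original scale and b expected to be negative. Passing–Bablok regression will provide an initial line. Since each pig contributes four visits, the final fit will be a mixed model with pig as a random effect and residual variance allowed to change with signal. Predictions will be exp(a + b × S).

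The secondary analysis will substitute liver/muscle for S. The ratio will replace the primary measure only if it reduces residual scatter between 1 and 30 mg/g. We will not choose by rank correlation, because two measures can order pigs equally well yet differ in precision. This check is needed because prior evidence is sparse, especially at the shortest TRs, and the size of any advantage is uncertain.

For validation, we will withhold all visits from one pig, refit, and predict the withheld values, repeating for every pig. Percentage differences from biopsy will be plotted for both measures.

A phantom will be imaged each scanning day to detect drift. Any change of gain, coil, scaling or scanner will void the raw-signal calibration and require a reference or relaxometry. Our conclusions will not extend to fibrotic livers, surface coils or patients.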